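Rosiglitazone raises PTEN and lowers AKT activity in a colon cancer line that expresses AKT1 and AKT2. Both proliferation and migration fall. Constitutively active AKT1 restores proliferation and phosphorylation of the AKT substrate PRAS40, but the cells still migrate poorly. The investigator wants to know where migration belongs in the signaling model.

Two isoforms lost activity, and only one was replaced. Suppose, for illustration, that output = a × AKT1 activity + b × AKT2 activity. Treatment shrinks both terms, and the construct restores the first. Rescue therefore fails whenever a is near zero, however large b is. Migration could depend entirely on AKT2.

To probe each term, knock down each isoform separately, verify that the other is spared, and measure both outputs. Also silence PTEN during treatment. If migration follows AKT2 and PTEN loss protects it, AKT2 is the leading candidate, which an active AKT2 rescue can test.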